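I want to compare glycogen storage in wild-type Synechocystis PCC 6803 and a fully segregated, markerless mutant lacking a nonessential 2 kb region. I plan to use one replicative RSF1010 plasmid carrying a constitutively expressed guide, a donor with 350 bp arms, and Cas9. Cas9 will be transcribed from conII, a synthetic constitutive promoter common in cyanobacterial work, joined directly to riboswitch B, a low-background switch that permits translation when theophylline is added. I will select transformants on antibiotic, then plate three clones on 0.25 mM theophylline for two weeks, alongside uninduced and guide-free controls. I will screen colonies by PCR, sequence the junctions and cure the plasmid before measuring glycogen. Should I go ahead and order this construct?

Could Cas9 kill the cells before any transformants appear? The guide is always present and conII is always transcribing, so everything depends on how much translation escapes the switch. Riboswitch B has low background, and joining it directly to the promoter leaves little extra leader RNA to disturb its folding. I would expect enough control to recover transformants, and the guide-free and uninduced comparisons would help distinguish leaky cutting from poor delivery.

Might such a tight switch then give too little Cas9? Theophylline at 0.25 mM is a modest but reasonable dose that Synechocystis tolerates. But tolerating the inducer does not mean making enough enzyme. Full segregation requires clearing the target from many chromosome copies while the uncut ones keep replicating, and a switch chosen for its quiet off state may also have a modest on state. Much then rests on the promoter and leader.

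Is conII up to that job? Being widely used does not tell me, and nothing else in the plan does. It took experimental testing to find that conII with riboswitch B typically gives poor induced editing, while Ptrc with its leader works considerably better. Too little Cas9 is the likely explanation, although support for it is limited.

I would order a revised construct with Ptrc, its 5′ untranslated region and the constant region ahead of riboswitch B, leaving the guide and donor unchanged. Plate dilutions with and without 0.25 mM theophylline, since little killing would warn of weak cutting or escape, and verify by PCR that no wild-type copies remain. I think this is clearly the better bet, without being certain for your locus.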